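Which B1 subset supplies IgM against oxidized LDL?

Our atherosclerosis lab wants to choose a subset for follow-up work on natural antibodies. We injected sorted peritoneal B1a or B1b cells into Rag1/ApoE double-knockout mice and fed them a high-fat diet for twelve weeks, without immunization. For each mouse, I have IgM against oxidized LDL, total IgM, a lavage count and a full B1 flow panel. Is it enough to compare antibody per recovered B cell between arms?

That ratio assumes each arm still contains what you injected. Over weeks, B1a recipients can develop a sizeable B1b population, while B1b recipients tend to stay as they were. The cells may lose CD5, or rare contaminants may outgrow them. Arithmetically, a 2% impurity with a tenfold growth advantage becomes about 17%. Your arms could thus look alike even if one subset supplies most of the antibody.

1. Match each serum to the same animal's lavage.
2. Select CD19-positive, IgM-high, IgD-low, CD43-positive, CD23-negative cells. Divide these by CD5, placing the cutoff with a staining control and cells from an intact wild-type mouse.
3. Work out both subset numbers in every recipient as live lavage cells × subset fraction of live cells, and plot them by arm. This step matters most. If the phenotypes held, you can compare arms directly.
4. Use total IgM to confirm that the grafts are functional.
5. Plot IgM against oxidized LDL versus B1a number, and again versus B1b number, coloring by arm. Compute Spearman correlations and look within arms, because a gap between arms can create a pooled trend.
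6. With enough animals and counts that are not strongly correlated, fit log(specific IgM) = a + b × log(B1a + 1) + c × log(B1b + 1), and compare b with c. Otherwise, just describe the plots.
7. Try total B1 number as a predictor. If it does equally well, you may simply be seeing engraftment.

Activated cells can move to the spleen and lose CD5, so next time add splenic antibody-secreting cell counts and chow-fed recipients. Distinguishing conversion from outgrowth would require congenic or allotype-marked donors.

The evidence behind this advice is slim, and other groups' results are mixed. Check for drift in your model, and do not presume that B1b cells dominate this particular specificity.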